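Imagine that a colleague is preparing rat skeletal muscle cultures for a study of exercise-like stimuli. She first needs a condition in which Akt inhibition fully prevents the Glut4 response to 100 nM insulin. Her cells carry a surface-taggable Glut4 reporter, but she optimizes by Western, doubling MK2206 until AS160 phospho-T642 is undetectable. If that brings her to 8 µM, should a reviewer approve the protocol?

The protocol needs one more experiment, because she has yet to measure the response she wants to prevent. Cultured mouse adipocytes at 1 nM insulin can lose all translocation under MK2206 while retaining part of their T642 phosphorylation. Even there, results depend on the lab. Her muscle cells and higher insulin may behave differently, so overdosing is a possibility to check, and the adipocyte dose can't simply be borrowed.

She should measure surface reporter and phospho-T642 over total AS160 side by side, using vehicle, 0.01, 0.03, 0.1, 0.3, 1 and 3 µM, and her present dose. After subtracting basal, she should express each as a share of the uninhibited insulin response. If transport stops first, her blot has demanded too much drug. If transport continues after the band goes, it has demanded too little.

Attributing the block to Akt also calls for rescue with drug-resistant Akt2-W80A at the selected dose. Above 1 µM, a failed rescue would be ambiguous, since the mutant might itself be inhibited.

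The reviewer should request this titration and approve the lowest concentration that returns surface Glut4 to basal.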